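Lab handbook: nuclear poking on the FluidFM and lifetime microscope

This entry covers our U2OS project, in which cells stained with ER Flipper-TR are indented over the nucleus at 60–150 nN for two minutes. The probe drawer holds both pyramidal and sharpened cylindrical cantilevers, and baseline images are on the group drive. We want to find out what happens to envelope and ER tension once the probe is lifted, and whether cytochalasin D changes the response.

1. **Mount a sharpened cylinder with a 1 µm aperture and 50° bevel.** This choice matters most. Lifting a pyramid appears to stress the cell anew, sending envelope and ER lifetimes higher just when you would expect them to drop. Cylinders avoid that rise and focus the load near the tip. They can uncover an envelope increase after actin disruption that pyramids miss.

2. **Pair any pyramid run with a cylinder of similar stiffness.** This helps separate the effect of shape from that of the cantilever.

3. **Test several forces with a 1 µm/s approach.** You need to know whether you have punctured. Expect this at about 10–50 nN for cylinders and 50–100 nN for pyramids, and assume it at 150 nN. An envelope lifetime dip can accompany cylinder puncture, but pyramids may enter without one.

4. **Take 30-second images before contact, across the whole hold, right after lifting and about five minutes on.** A late image alone could miss the rise. Keep the two-minute hold and retraction speed identical so that cells are comparable.

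5. **Make separate envelope, ER and contact site masks.** During indentation, the envelope alone looks alike with either tip. Use the long component of a two-exponential reconvolution as the readout, fixing the short one within each image.

6. **Log two numbers per cell and mask.** Loading is the indented value minus baseline. Withdrawal is the first value after lifting minus the last in contact. If withdrawal is positive, do not fit it as passive relaxation, since even very slow recovery cannot raise the signal.

7. **Include vehicle, untouched and continuously indented cells, matched for total time.** These control for solvent, drift and creep. A withdrawal rise must exceed the last two. Even then, write "probable stress", because Flipper responds to lipid packing.

8. **Pilot before collecting a full dataset.** The supporting evidence is slim and may not transfer to our line, so measure how large any rise is and how long it lasts.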